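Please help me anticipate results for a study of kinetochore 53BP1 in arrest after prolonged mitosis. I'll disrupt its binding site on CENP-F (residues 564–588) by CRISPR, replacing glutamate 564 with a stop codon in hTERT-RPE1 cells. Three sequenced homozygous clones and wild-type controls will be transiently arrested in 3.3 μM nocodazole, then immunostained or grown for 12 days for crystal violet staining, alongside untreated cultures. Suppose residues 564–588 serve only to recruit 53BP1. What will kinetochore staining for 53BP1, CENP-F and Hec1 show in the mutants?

Disabling only the binding site would remove kinetochore 53BP1 while sparing CENP-F and Hec1. However, a stop at codon 564 deletes over four-fifths of CENP-F's roughly 3,100 residues, including its C-terminal kinetochore-targeting region, and may trigger nonsense-mediated decay. Your clones will effectively be CENP-F nulls, so differences in 12-day growth could not be assigned specifically to kinetochore 53BP1. For that, use a missense change or small in-frame deletion, and confirm that CENP-F still localises. With the stop codon, both 53BP1 and CENP-F will be missing from kinetochores in all three clones, while Hec1, which is recruited independently, will remain.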